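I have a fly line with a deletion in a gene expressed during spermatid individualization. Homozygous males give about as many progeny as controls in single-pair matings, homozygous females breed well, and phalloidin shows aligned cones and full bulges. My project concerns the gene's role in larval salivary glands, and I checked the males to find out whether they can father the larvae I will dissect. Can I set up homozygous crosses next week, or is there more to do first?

Yes, set up the crosses. Offspring counts and tidy cones become inadequate when someone uses them to claim that individualization is normal. Working cysts can supply sperm while their neighbors fail, so that claim calls for electron microscopy. You need to know whether these males can father larvae, and your matings measured exactly that. Sectioning testes would not change your decision.

Collect homozygous virgin females and young homozygous males, and confirm the deletion by PCR in their siblings. Put several of each sex in each vial, with background-matched control crosses on the same food at the same temperature. Use your existing progeny counts to decide how many vials you need. Transfer the parents regularly so that crowding and larval age are comparable between genotypes, and keep a balanced copy of the stock as a backup.

In your methods, say that homozygotes are fertile and that the larvae came from homozygous parents. The data you already have fully support that statement.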